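Every hair cell in a mouse's cochlea contains the protein MYO7A. Yet borrow that gene's standard promoter, its on-switch, to drive another gene, and the outer hair cells at the cochlea's base stay essentially silent. They probably use a different starting point in the DNA.

A tool with a reputation for reaching everything can thus leave some cells working as before, and deliver less than it promises.

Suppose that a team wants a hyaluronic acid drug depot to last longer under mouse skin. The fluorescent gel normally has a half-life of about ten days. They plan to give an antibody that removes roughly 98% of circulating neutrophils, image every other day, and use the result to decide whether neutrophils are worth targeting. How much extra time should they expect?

The antibody, like the promoter, looks universal, and the implant is where its reach falls short. By day ten, the gel can hold around a sixth of its usual neutrophils. The analogy cannot tell us how much these matter, but in this material they probably supply all the oxidant needed. The team should expect a day or two at best, and might wrongly give up on their target.

That small gain is no evidence that other cells destroy the depot. Without the phagocytes' burst of oxidants, such gels can last two months. So while the ear researcher changes promoter, this team should test function, comparing burst-deficient gp91phox mice with matched controls. They should also irradiate mice, transplant stem cells, and look for breakdown to begin as neutrophils re-enter the gel.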